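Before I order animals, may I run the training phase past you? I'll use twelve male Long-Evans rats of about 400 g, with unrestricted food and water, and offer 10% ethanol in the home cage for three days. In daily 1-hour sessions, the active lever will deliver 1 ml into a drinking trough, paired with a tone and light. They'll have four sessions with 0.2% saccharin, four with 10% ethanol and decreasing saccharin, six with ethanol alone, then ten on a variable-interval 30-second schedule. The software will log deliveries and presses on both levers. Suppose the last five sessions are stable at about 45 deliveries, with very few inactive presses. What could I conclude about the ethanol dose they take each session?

It helps to convert those deliveries into a dose first. Forty-five deliveries of 1 ml make 45 ml of solution. At 10% by volume, that contains about 3.6 g of ethanol, or nearly 9 g/kg for a 400 g rat in one hour. That much would cause profound intoxication, with loss of coordination and probably consciousness. The volume alone is about a whole day's water intake, and your rats are not thirsty. Nondependent Long-Evans rats trained this way usually take roughly 0.5 to 1 g/kg per session, which is only about 2.5 to 5 ml.

The risk, then, is that the software counts fluid dispensed while most of it stays in the trough or spills. A small residue would hardly matter, but here the gap is likely to be around tenfold. A rat can take a few licks from each delivery and carry on pressing, supported by that taste, the cues previously paired with saccharin and a variable-interval schedule that encourages persistent responding. Stable counts and few inactive presses show that the rats have learned which lever works, but say nothing about how much they swallow.

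You therefore could not infer the dose from these records. The nominal 9 g/kg is only the amount offered, and most of it would almost certainly go undrunk. Before starting, reduce the delivery to about 0.1 ml and calibrate the pump. Forty-five deliveries would then provide about 0.9 g/kg, which is plausible if fully consumed. Measure the fluid left in the trough and any spillage after each session, and calculate intake from the difference and current body weight. Then confirm it with blood ethanol measurements after a few late sessions.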